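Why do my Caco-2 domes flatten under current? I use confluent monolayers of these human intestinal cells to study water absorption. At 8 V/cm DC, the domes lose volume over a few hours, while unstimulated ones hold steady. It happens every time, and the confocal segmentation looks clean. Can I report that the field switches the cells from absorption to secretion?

You cannot conclude that yet. A field can drive collective migration, called electrotaxis, which probably damages dome rims. Domes can then empty even while transport is inward, and repeats simply reproduce the wrong sign.

Stop the movement first. Titrate the PI3K inhibitor LY294002 on flat monolayers at 8 V/cm until velocity along the field is near zero. About 25 µM suits kidney cells, but twice that can reverse migration. Remove silicone stencils, preincubate for an hour, and keep the drug in the perfusate. Run field and sham, each with and without drug, imaging the surrounding sheet too.

Stalling can be patchy, so measure speed around every dome. Set a cutoff from sham motion, blind to volume, and compare baseline-normalized volumes of stationary stimulated domes with drug-treated shams. Report moving domes separately.

I would expect inflation, since fields appear to fill lumens whichever surface faces inward. The dome evidence comes from one kidney line, so plot volume change against speed in yours. Claim secretion only if deflation persists with movement and leaks excluded.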